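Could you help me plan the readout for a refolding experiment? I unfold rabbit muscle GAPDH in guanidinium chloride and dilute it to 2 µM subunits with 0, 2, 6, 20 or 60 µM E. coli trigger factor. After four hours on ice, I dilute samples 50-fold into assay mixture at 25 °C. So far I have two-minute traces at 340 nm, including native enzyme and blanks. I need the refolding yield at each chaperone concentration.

Yields taken from those short traces could make trigger factor seem to prevent folding where it is delaying assembly. Bound subunits may be nearly native, but they must form tetramers to work. Your highest sample leaves 1.2 µM chaperone in the cuvette, enough to bind about four fifths of the monomers if Kd is 0.3 µM. The resulting lag can outlast ten minutes.

1. Start with the 60 µM sample and read every 10–15 seconds until the slope no longer increases. Budget 30–60 minutes, although that duration is only a starting guess.
2. Record the whole series for the time this requires. Match enzyme amounts and dilutions, provide substrate that outlasts the lag, and begin immediately so that you catch the fast samples.
3. Slide a window along each trace, making it wide enough to smooth out noise, and fit the steepest sustained linear segment. Expect it early for native GAPDH and later as chaperone increases.
4. Compute yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope).
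5. Give the lag separately, as the time at which the fitted line meets the starting absorbance.
6. Extend any run that ends while accelerating. If substrate loss or product buildup cuts the rise short, label that yield a lower bound.
7. Confirm that the lag grows with chaperone and shrinks when you raise enzyme and chaperone together. Activation should take roughly ten minutes, against over an hour for refolding from denaturant. Similar times would suggest fresh folding in the cuvette. Tryptophan fluorescence or protease resistance can test whether bound subunits are nearly native.

State that your yields include assembly-competent subunits, whereas initial rates count enzyme already active at sampling. Report any remaining drop at 60 µM, because the lag may not explain the entire decline.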